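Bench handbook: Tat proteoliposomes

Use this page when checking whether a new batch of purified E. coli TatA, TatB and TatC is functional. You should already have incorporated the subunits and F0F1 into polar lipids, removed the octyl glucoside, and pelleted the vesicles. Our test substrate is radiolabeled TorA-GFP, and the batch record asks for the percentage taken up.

1. Prepare liposomes with purified E. coli MPIase and dioleoylglycerol, both at 25% of phospholipid. Never omit MPIase: without this glycolipid, which probably recruits substrate, good subunits look dead. Dioleoylglycerol supports the proton gradient but is insufficient alone.
2. Add one part to four parts resuspended vesicles, by phospholipid, to reach 5% each. This is a working dose from one laboratory, so titrate it if needed.
3. Perform three freeze-thaw-sonication rounds to merge the membranes, then size them through 0.4 µm pores.
4. Supply substrate, 1 mM ATP, 1 mM MgSO4 and regenerating mix so that F0F1 keeps pumping. Hold at 37°C for 45 minutes.
5. Destroy outside substrate with 0.5 mg/mL proteinase K (25°C, 20 minutes), and collect the remainder with trichloroacetic acid.
6. Record 100 × protected ÷ input, adjusted for loading. Count the precursor band, because imported protein may remain unprocessed.
7. Establish specificity before passing the batch. Signal should collapse without MPIase, TatABC or F0F1, and with protonophore, a twin-lysine substrate or detergent during digestion.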